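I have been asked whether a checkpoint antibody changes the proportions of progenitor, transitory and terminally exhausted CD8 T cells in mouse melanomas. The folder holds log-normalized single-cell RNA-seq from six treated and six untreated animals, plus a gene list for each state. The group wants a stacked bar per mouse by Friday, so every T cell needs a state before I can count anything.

Abundant transcripts differ enormously in level, so `score_genes` bins supply ill-fitting controls for them. The resulting list-specific offsets could fill my bars with one state.

I'll count from Adjusted Neighborhood Scoring labels. With all mice together, I'll rank genes by mean expression and drop markers in the highest 50. Each remaining marker's controls will be the 100-gene window, excluding its own list, whose average best matches its mean. A cell's score is marker minus control mean, averaged over the list. The largest score sets the state, and only then do I split by mouse.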